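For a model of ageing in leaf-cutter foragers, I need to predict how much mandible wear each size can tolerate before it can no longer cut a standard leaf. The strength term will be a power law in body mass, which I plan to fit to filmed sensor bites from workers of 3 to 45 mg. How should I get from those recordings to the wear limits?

Your wear limits inherit any bias in that power law, so settle its exponent first. A sensor records force at whatever gape it imposes. Heavier workers of at least one leaf-cutter species use narrower gapes on the plates, which means raw readings needn't represent equal shares of each ant's capacity.

Remove the effects of misalignment, sensor leverage and bite location. Then compute F/f, where F is the standardised force and f is the modelled proportion of peak at the filmed angle.

Obtain f in three ways, since the best gape may or may not change with size. Use a single optimum, an optimum per size class, and a single optimum with size-dependent stress or curve breadth. Refit the power law for each, and compare errors on bites you set aside.

Matching exponents, or a clearly superior model peaking within the recorded gapes, justify using the simplest top performer. Without either, solve for the wear at which required force meets available force under each model, and give every forager size a lower and an upper limit.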